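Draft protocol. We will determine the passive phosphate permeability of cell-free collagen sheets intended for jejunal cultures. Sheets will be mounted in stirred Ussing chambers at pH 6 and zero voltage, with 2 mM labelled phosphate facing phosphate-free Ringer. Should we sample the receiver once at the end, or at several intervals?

Comments. Either option attributes all transfer to diffusion, and such attributions run high whenever another process feeds the signal. Transgene qPCR can similarly overstate where an antigen is made, possibly by counting opposite-strand RNA. In living mouse jejunum, even a scarce, saturated carrier can add substantially at 2 mM, so a reversed gradient is needed before calling the flux passive.

That contribution requires cells, and these sheets have none. One direction is enough. Repeated sampling is preferable because it separates the initial lag from steady transfer.

1. Take about five samples while the receiver remains dilute.
2. Fit the linear portion, correcting for withdrawn volume.
3. Divide flux per unit area by donor concentration, and report passive permeability.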